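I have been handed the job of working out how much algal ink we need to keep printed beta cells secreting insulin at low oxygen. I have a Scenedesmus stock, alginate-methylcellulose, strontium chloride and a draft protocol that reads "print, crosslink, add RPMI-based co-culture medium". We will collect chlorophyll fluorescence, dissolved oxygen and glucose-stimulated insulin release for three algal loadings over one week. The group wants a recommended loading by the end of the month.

The usual move is to replace the crosslinker directly with culture medium, but that can kill Scenedesmus over the following days while the prints initially look normal. I would be comparing three doses of dying algae and might conclude that none supplies enough oxygen. Above all, I need to add five minutes in the algae's own TRIS-phosphate (TP) medium.

1. I will make TP with 0.75 g/L sodium nitrate instead of ammonium chloride, to protect the beta cells.
2. I will mix three parts RPMI with one part TP, keeping serum, supplements and algal trace elements at full strength. Penicillin/streptomycin harms algae, so I will use 100 µg/mL ampicillin.
3. I will print each loading as a ring around the beta cells, with minimal contact, and crosslink for ten minutes in 70 mM SrCl₂.
4. As soon as the bath is off, I will cover each construct completely with TP for five timed minutes, then change to the mixture. A brief dip would leave most of the activity lost. Strontium phosphate precipitation is no reason to skip this, since TP holds less phosphate than RPMI.
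5. I will incubate at 37 °C and 5% CO₂ under 590–660 nm light at about 100 µmol photons/m²/s. Continuous white light can kill most beta cells.

The mechanism is unknown and the rescue is established for just one strain, so I will not substitute buffer. Before ranking loadings, I will follow soaked, unsoaked and TP-only algal prints on days one, four and seven. I will note greening and calculate Y(II) = (Fm′ − F)/Fm′ from steady fluorescence, F, and the saturating-pulse maximum, Fm′. Soaked algae may take four to seven days to catch up, so I will check low early values against dissolved oxygen.

I also need beta-cell viability with and without soaking, because the insulin stimulation index can hide extensive death. Only then can I recommend a loading.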